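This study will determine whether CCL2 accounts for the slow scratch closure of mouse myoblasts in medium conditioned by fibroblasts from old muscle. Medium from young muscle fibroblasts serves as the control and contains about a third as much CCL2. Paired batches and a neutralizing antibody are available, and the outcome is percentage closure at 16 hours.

We will seek the dose that removes only surplus CCL2, since full blockade could mask recovery if myoblasts need some to migrate. Both media will receive a twofold antibody series, initially 0.125 to 2 µg/mL plus zero, with matched isotypes. Rescue will equal (old with antibody − old with isotype)/(young with isotype − old with isotype). We will select the lowest dose approaching 1 without slowing young-medium wells, and confirm it on independent batches. Because an optimum is unproven here, we will also add graded CCL2 to young medium.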